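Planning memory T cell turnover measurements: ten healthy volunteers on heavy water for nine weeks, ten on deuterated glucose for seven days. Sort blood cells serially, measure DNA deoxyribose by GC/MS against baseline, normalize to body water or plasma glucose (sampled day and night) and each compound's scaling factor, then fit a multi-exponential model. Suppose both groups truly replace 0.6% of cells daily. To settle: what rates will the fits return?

Both fits should return about 0.6% per day (0.006/day), within sampling error, equivalent to a mean replacement time of roughly 170 days.

The labels enter deoxyribose by different routes, but both report new DNA synthesis, and their separate scaling factors account for incorporation efficiency. A biochemical bias would require a label to alter division or survival, which is implausible at tracer doses. Body water enrichment of roughly 1–2% is far below levels that disturb cells. Day-and-night sampling captures the swings in glucose enrichment, and the multi-exponential model accommodates fast and slow subpopulations across the two labelling periods.

For a uniform population, expect about 4% new DNA after seven days and 31% after nine weeks.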